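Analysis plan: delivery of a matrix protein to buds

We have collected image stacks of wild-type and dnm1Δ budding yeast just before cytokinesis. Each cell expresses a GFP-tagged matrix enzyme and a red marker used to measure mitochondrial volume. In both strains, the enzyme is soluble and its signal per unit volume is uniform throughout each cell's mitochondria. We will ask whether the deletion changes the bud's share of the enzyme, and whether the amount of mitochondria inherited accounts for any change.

We will normalize to inherited mitochondrial volume. That correction fails for matrix aggregates, which concentrate in dnm1Δ nets and require a tubular dnm1Δ fzo1Δ comparison. Our enzyme is evenly dissolved, so volume is a valid denominator and the existing strains suffice. For each mother and bud, we will divide the bud's fraction of total background-subtracted GFP by its fraction of total mitochondrial volume. We will report both fractions and their ratio by strain, with confidence intervals. Ratios near one will indicate that enzyme delivery follows mitochondrial delivery.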